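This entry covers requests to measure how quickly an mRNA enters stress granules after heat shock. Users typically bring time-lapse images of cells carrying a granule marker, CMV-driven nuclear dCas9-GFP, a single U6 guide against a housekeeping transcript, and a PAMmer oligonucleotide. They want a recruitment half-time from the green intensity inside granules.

Green fluorescence reports the mRNA only when dCas9 is loaded with guide, and one cassette may load little of what CMV produces. A half-time from these movies could therefore describe leaked protein.

1. Inspect the unstressed frames. Bright nucleoli suggest unloaded dCas9, though they do not prove it.
2. Rebuild the plasmid with three to six cassettes, each with its own U6 promoter, spacer, scaffold and terminator. Extra guide does most to recover signal.
3. Use Tet-On dCas9 where possible, with doxycycline low enough to keep guide-free cytoplasm dark. This reduces background.
4. Include the PAMmer and wait about 24 hours, because relocation is incomplete without it.
5. Compare background-subtracted cytoplasmic-to-nuclear ratios with copy-matched non-targeting controls in about 100 transfected cells each. Try one, three and six copies, because the best number is unsettled.
6. Confirm smFISH colocalization and unchanged target RNA and protein, since relocation alone proves neither specificity nor harmlessness.
7. Repeat the heat shock, including the control to reveal recruitment of free protein. Report when granule-to-cytoplasm enrichment reaches halfway from baseline to plateau.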